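Seeing an antibody fragment with aromatic attachments coat artificial lipid vesicles that lack its target, one might declare it likely to stick to the wrong cells. Yet it barely binds target-free cells. The bare model surface probably offers greasy sites that a cell's sugar coat conceals.

Vesicles also mislead when used as containers. The dye pyranine gives up a proton under light more slowly inside them than in open water, probably because it associates with the wall. In each case, a surface regarded as scenery contributes to the measurement.

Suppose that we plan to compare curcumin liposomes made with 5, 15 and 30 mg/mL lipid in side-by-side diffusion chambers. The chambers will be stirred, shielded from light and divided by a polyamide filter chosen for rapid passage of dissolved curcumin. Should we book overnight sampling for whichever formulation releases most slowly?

The schedule assumes that the divider only divides. A large internal surface, however, can detain material through many weak attractions, to a degree that varies with the mixture. Here the filter is the overlooked surface, and the liposomes and their drug are what may stick. An overnight run might simply document a delay imposed by the apparatus. Nylon can reverse the ranking of quercetin vesicles, probably by associating with them, while passing dissolved drug at a normal rate. For curcumin this remains a suspicion.

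Settle it before booking, since even a wide gap between solution and liposomes could be the filter's work. Run the solution and every formulation, especially the 30 mg/mL one, on polyamide and properly wetted PTFE of matching pore size, in about six replicates. Compare rate, lag and drug extracted from the used filters. Discard a material that is slower, lags longer and retains more, and base the schedule on the remaining curves.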